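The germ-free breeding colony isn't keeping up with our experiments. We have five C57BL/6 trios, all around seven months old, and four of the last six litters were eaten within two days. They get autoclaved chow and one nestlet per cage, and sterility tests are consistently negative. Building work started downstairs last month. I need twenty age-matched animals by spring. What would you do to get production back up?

I'd set up young breeders now and get them away from the building work. Seven months is near retirement for B6 females, and noise and vibration are the likeliest triggers for the lost litters.

- Start six to eight trios at eight to ten weeks old, buying germ-free stock if necessary. Keep the old trios until these produce.
- Move the isolator somewhere quieter if you can do so safely. Otherwise, fit anti-vibration pads and ask for notice of drilling.
- Give each cage a shelter and about 8 to 10 g of sterile nesting material, since one nestlet is too little for a warm nest.
- Leave cages undisturbed from a few days before birth until a week after.
- Use a fortified autoclavable breeder diet, because autoclaving destroys vitamins. If young females also lose litters somewhere quiet, try diet irradiated at 50 kGy.

Allow about fourteen weeks from mating to eight-week-old mice, plus a month for a second attempt. Adding male bedding three days beforehand and mating everyone together tightens the age range. Twelve to sixteen females might wean 30 to 40 pups if half rear a litter of five, so scale up if you need one sex.

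Ask a supplier or another gnotobiotic facility about lead times now, and order the cohort if the first round falls short.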